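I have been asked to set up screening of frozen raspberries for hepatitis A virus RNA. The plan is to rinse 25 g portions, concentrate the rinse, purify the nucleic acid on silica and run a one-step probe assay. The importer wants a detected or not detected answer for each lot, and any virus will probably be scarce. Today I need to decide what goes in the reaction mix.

Column-purified RNA can still read several cycles later than it needs to. For norovirus in at least one untreated water concentrate, T4 gene 32 protein (gp32) brings one-step Ct down by that much, while BSA alone manages a cycle or less. With scarce virus, such a gap could decide a lot's result, so I should not simply add BSA and move on.

Berries and hepatitis A are another system, and even the water findings vary from lab to lab. That makes gp32 my first candidate, to be tested here.

I will put equal amounts of control RNA into purified raspberry extract and clean water. Each goes on one plate in triplicate, in my usual mix with and without 25 ng/µL gp32, beside unspiked extract and no-template wells. Every later extract gets a spiked-RNA control too, and a lag of more than about 2 cycles behind water means diluting or repurifying and retesting.

If gp32 rescues detection or advances the spiked extract beyond replicate scatter, it goes into both sample and standard reactions. If it does neither, I will screen without it.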